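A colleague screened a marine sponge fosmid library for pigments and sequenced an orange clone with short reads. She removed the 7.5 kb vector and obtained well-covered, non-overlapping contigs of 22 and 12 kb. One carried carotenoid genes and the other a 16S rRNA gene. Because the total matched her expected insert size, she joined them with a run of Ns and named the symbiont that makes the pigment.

The attribution is premature. This circle could contain two independent inserts between two vector copies, which short reads collapse and trimming conceals. Its length would then be 49 kb, still within lambda's packaging range of roughly 38 to 52 kb.

She should restreak the clone, assemble long reads with the vector retained, require reads spanning each backbone into unique flanks, and confirm the map by digestion. If vector separates the contigs, each needs its own taxonomic assignment. Until then, she should remove the Ns and report linkage as unknown.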